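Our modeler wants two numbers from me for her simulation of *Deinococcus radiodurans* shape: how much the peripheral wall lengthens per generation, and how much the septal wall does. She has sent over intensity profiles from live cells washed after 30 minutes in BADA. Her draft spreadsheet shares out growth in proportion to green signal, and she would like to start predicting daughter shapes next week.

That spreadsheet would assign almost no growth to septal wall, and every predicted shape would inherit the error. With this pulse, BADA marks the periphery of these cells and essentially misses the growing septum. Nobody knows why. What she needs from me is the change in length of the marked and unmarked regions.

I'll repeat the pulse at 30 µM, including 15 µM Nile Red for the final 15 minutes to make septa visible. I'll image one aliquot straight after washing and another after one measured doubling in the incubator, choosing symmetric, just-separated pairs with no new ingrowth both times.

From ellipses fitted to the membranes, I get each red-only arc by integrating √(a²sin²t + b²cos²t) over its parametric angle t, where a and b are the semi-axes. The remaining perimeter is green. My baseline is a single cell, and my endpoint is the outside of a daughter pair, leaving out its new septum. For each region, final mean length divided by initial mean length gives her factor.

This assumes normal doubling and a label that stays in place. Faint septal labeling hasn't been ruled out, so I'll inspect the starting green channel myself.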